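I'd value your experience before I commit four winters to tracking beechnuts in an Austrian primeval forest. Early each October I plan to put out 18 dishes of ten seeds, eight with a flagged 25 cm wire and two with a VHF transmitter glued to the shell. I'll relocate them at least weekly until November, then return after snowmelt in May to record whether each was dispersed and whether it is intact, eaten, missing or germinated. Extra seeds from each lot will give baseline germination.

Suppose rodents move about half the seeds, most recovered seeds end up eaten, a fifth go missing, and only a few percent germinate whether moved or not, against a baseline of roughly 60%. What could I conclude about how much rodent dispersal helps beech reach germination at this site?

A beechnut has to escape being eaten for about seven months before it can germinate. Your baseline measures what a protected seed can do, while the field figure combines that with survival, so a large gap is expected when most seeds are eaten.

Could the tags be stopping germination and hiding a benefit of dispersal? Glue on the shell leaves the embryo alone, as does a wire fixed clear of the kernel, and moved and unmoved seeds carry the same tags. To hide a substantial benefit, tagging would have to leave many dispersed seeds uneaten but unable to sprout, and you would find those intact in May. In your scenario, most recovered seeds have been eaten, which ends their chances whatever the tag did. I wouldn't change the interpretation on that account.

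Now for the numbers. Four winters give you 720 seeds, roughly 360 moved and 360 unmoved. At about 3%, that is around 11 germinating in each group. A severalfold advantage should show up, but a modest one would not, especially as seeds sharing a dish or a winter tend to share a fate. The roughly 145 missing seeds should be reported as fate unknown, with the transmitter seeds giving you some idea of what happens to those carried farthest.

So you could conclude that, among seeds you could follow, being moved by rodents gave no detectable improvement in reaching germination. Rodents acted mainly as predators at this site in those winters, although they did carry a few seeds to places where they sprouted. I'd report both germination proportions with confidence intervals, allowing for dish and year, and go ahead with the study.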